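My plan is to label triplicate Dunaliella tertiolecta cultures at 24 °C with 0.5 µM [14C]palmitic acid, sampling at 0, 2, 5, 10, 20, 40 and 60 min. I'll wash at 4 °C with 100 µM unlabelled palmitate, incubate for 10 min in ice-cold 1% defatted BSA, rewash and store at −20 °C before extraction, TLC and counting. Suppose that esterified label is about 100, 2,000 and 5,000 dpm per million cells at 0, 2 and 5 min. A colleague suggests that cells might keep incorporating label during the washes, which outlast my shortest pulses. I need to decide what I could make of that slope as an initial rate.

Your colleague's mechanism is possible, since cold slows enzymes without stopping them. However, the washes also remove the medium, dilute remaining label with concentrated unlabelled palmitate and strip surface fatty acid onto BSA. Provided your zero-time sample receives label and the same washes, it measures incorporation from that carryover: 100 dpm, only 5% of the 2 min value and 2% of the 5 min value.

That blank could miss label already inside the cells that becomes esterified during washing. But a rapidly filled precursor pool would add a similar amount to both later samples, giving a positive intercept. Your 2 and 5 min points extrapolate to about zero, and the successive slopes are 950 and 1,000 dpm per million cells per minute. To hide in those data, wash incorporation would have to be large and grow in proportion to pulse length, which is unlikely for small, rapidly turning over fatty acid and acyl-CoA pools. The steady slope also argues against early substrate depletion.

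You can reasonably report about 980 dpm per million cells per minute as the initial rate of esterification of supplied palmitate at 0.5 µM and 24 °C. Subtract the blank, convert using the specific activity, and leave later points out of the fit once they curve.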